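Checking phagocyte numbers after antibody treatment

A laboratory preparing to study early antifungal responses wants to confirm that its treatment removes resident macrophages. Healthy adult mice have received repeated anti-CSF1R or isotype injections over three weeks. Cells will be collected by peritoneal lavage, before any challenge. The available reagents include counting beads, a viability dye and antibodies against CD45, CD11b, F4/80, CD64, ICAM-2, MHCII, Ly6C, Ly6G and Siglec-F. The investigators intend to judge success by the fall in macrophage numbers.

The conventional check is to count cells bearing macrophage markers and take their disappearance as success. Its weakness is that markers and antibody sensitivity vary between tissues. In the mouse tongue during acute candidiasis, for example, roughly four days of blockade appears to spare Langerin⁻ macrophage-like cells while removing Langerin⁺ dendritic cells that stain strongly for CD64.

Here the sample is lavage from the resting peritoneal cavity. Its resident macrophages have well-established markers and are known to decline under sustained CSF1R blockade. No assumption is being borrowed from another organ, and the conventional check is appropriate.

After euthanasia, inject 5 ml of cold PBS containing 2 mM EDTA into the cavity. Massage gently, withdraw the fluid and record its volume. Note any blood contamination, and keep samples on ice in polypropylene tubes to limit adherence. No digestion is required.

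Take a measured volume, block Fc receptors and stain. Add a known number of beads after the final wash. Gate live CD45⁺ singlets and exclude neutrophils, eosinophils and monocytes using Ly6G, Siglec-F and Ly6C. Identify large resident macrophages as CD11b-high, F4/80-high, ICAM-2⁺ cells, with CD64 as supporting evidence.

Calculate the number per cavity as (macrophage events ÷ bead events) × beads added × (volume injected ÷ lavage volume stained). This conversion matters most, because macrophages make up a large share of peritoneal cells and their removal distorts every percentage.

Finally, divide the treated mean by the isotype mean to obtain the fraction remaining, and report it with its uncertainty and the values for each animal. A large reduction can be read directly as macrophage depletion. Unchanged numbers are a sound reason to investigate dosing or antibody activity.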